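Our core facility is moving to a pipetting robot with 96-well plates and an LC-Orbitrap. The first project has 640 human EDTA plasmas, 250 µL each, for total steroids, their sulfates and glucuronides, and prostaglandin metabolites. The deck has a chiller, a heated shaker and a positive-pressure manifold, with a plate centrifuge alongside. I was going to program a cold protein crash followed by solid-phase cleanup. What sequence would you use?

Program a proteinase K digestion ahead of the crash. Precipitating intact protein can drag bound analytes down with it, and no detector can measure what stays in the plate. Digestion raises recovery, probably by freeing that material. Do not substitute phosphoric acid, which can make recovery worse.

1. Dispense plasma and internal standards into deep wells, and mix for 5 minutes at 4 °C.
2. Deliver 5 µL of 20 mg/mL proteinase K and 5 µL of 0.25 M CaCl2, for about 0.4 mg/mL and 5 mM.
3. Seal and shake vigorously at 37 °C for 15 minutes. These classes generally tolerate brief warming, although parent prostaglandins would need separate stability checks.
4. Dispense 125 µL of 0.1 M ZnSO4 and 250 µL of cold methanol, and shake for 10 minutes at 4 °C. This remains necessary because extraction alone can pass enough protein to foul the column.
5. Spin the plate at 3,200 × g for 10 minutes at 4 °C.
6. Transfer 375 µL of supernatant into 225 µL of water. At about 25% methanol, it can be loaded without evaporation.
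7. Apply to a conditioned 10 mg HLB plate. Wash with 500 µL of water, then 500 µL of 5% acetonitrile, and elute with 500 µL of acetonitrile.

Support for the digestion comes from one laboratory, so devote your first plate to checking it. Run wells with and without enzyme at three spike levels. Percent recovery is 100 times the area from a well spiked before preparation divided by that from one spiked afterwards, corrected for the fraction transferred. Use raw areas, since internal standard ratios hide losses.

Spikes may not bind as native hormones do, so also compare endogenous yields in ordinary and pregnancy plasma. Confirm that yields level off with digestion time, and include an enzyme blank and reference plasma.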